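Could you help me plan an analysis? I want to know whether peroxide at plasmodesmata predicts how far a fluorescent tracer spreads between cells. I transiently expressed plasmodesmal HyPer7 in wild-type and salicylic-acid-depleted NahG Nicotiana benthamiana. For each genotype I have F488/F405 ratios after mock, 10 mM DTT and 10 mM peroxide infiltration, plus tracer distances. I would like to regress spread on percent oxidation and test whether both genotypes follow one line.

A HyPer7 ratio after DTT is a living leaf's response, and it can go up. In salicylic-acid-depleted tissue, DTT can oxidise the sensor, probably by provoking peroxide production. Using that reading as zero would shift your NahG points towards low oxidation and could split one line into two.

Before fitting anything, compare DTT with mock in each genotype at about three minutes. Discard DTT as a minimum wherever it fails to lower the ratio.

To replace it, co-express plasmodesmata-targeted ascorbate peroxidase (APX) and confirm that it lowers the ratio against an enzyme-free control. Leave DTT out of those leaves, since the combination can raise the ratio. Rmin comes from the single treatment that reproducibly reads lowest. Rmax comes from saturating peroxide without added APX.

Your predictor is then 100 × (R − Rmin)/(Rmax − Rmin). If NahG has no valid minimum and the maxima are similar, use wild-type endpoints throughout and label the axis wild-type-referenced. If the maxima differ, use ratios relative to wild-type mock. Finally, repeat the regression on raw ratios, and suspect the references if the genotypes separate only after calibration.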